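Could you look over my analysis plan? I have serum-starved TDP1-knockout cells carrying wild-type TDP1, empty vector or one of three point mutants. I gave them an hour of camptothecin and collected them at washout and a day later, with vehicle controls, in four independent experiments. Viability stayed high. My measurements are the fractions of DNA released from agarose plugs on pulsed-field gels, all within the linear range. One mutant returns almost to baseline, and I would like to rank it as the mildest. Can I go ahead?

Yes, go ahead. Apparent recovery needs a second assay when it rests on 53BP1 or γH2AX foci, which can fade in some mutants while the DNA stays broken. Your gels measure the broken DNA itself, so differences in signaling cannot hide it.

Within each experiment, subtract the matching vehicle value from each released fraction. Order the lines by the excess at 24 hours, and divide that by the excess at washout to report the proportion left. Tie any lines you cannot distinguish. If your mutant has clearly the smallest residual of the three, call it the mildest.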